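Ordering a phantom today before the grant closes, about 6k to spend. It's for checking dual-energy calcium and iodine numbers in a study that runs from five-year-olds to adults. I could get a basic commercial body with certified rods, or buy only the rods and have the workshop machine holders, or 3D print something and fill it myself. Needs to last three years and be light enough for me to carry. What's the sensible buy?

Buy the certified rods and have the workshop make the holders. Dual-energy numbers shift with body size, so covering five-year-olds to adults matters more than having one nicely finished body.

I'd order hydroxyapatite at about 0, 100, 200 and 400 mg/ml and solid iodine at 0, 2, 5, 10 and 15 mg/ml, all the same diameter. Specify a base that is water-equivalent across dual-energy spectra, with certificates giving composition and density. Aim for roughly 4k on rods and the rest on the workshop, subject to quotes.

Ask for three acrylic water tanks about 17, 25 and 33 cm across and 15 cm long, sharing one removable rod holder. You can carry them empty and fill them at the scanner, which matters because the largest holds about 13 kg of water. Have the holder machined after the rods arrive so that they fit. Scan both rod sets in every tank with each protocol, since the shift can go either way and a size correction built for iodine may overcorrect calcium.

The commercial body is better if the workshop can't commit, provided it has a child-sized core and a removable adult ring within your budget. I'd skip printing and filling, since prints tend to leak and homemade mixtures are hard to keep stable for three years.

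Before ordering, ask finance whether goods must be delivered before the grant closes and whether workshop time can be charged today. If it can't, put the acrylic on today's order too.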